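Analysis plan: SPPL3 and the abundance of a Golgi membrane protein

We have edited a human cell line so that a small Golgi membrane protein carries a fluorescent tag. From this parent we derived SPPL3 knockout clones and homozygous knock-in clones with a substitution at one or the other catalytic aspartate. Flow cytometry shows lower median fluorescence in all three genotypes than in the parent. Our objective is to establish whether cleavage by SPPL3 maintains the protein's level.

The existing clones show only that the aspartates are required. Because these residues may also bind and protect an intact protein, both knock-ins could be dim for reasons unrelated to cleavage.

We will add a PAL-motif knock-in that preserves both aspartates, expression and localization but cannot cleave the known substrate GnT-V. Alongside cytometry, we will measure binding by co-immunoprecipitation, normalized to recovered target.

Parental fluorescence in PAL clones will mean cleavage is dispensable. Low fluorescence in all inactive knock-ins will favor proteolysis if binding persists, and will be inconclusive if binding disappears.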